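Cytokeratin staining is supposed to pick out rare tumour cells among blood cells. My reading says that antibodies carrying their own dye do this well when the protein is plentiful. Where it is scarce, most tumour cells go uncounted unless a second layer of antibodies boosts the brightness.

Another method displays active hydrogenase complexes on gels. Staining under a few percent hydrogen can hide a major complex that pure hydrogen reveals, suggesting falsely that it never assembled. Complexes probably have different hydrogen requirements. What links these methods is that a convenient test strength quietly decides which things get counted as present.

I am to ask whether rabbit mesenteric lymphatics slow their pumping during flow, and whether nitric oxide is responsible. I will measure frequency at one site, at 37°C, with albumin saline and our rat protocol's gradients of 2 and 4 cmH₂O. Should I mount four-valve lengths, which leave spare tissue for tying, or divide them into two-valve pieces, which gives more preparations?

Here too, an inherited setting will deliver a yes or no about something new. Any responder needing more than it supplies will be scored as a no. The gradient corresponds to the stain strength or hydrogen supply, and the longer vessel risks being the missing band, because extra resistance lowers shear. I could wrongly declare rabbit vessels insensitive. Unlike those methods, mine lets me raise the effective input just by cutting.

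In rat mesentery, segments with three or four valves seldom show inhibition under these conditions, probably for that reason, while most two-valve segments do. I will choose two valves, and run a few long pieces alongside to see whether rabbits share the problem. Long rat segments usually respond with 1 mM luminal L-arginine, so I will try that before trusting any negative. It often counteracts 100 µM L-NAME, however, so my blockade experiments get their own unsupplemented vessels.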